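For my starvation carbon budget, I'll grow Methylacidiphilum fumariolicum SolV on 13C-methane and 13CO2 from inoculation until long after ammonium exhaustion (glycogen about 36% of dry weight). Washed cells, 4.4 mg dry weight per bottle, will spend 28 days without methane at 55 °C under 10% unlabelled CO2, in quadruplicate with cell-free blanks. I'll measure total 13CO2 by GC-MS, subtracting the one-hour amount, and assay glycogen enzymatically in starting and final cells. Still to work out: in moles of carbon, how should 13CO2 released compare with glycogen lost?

We start with about 1.6 mg of glycogen per bottle. At 162 g per mole of glucose residues, that is 9.8 µmol of glucose, or 59 µmol of carbon.

Protein and lipid are labelled too, so could they dominate the release? Matching the glycogen pool would mean oxidising roughly half of all remaining cell carbon. That is unlikely in cells drawing on a large reserve, although modest turnover could add some label.

What else does our setup do? The unlabelled CO2 permits Calvin cycle fixation, but dilutes the released label, and starving cells have little energy to recapture it. Its natural 1.1% carbon-13 is removed by our one-hour subtraction. Washing removes labelled substrates, and residual dissolved CO2 falls into that baseline too. This organism's acidic medium at 55 °C retains almost no bicarbonate, and our total includes dissolved gas. The blanks should reveal appreciable losses through the stoppers.

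With oxygen available, we should therefore get roughly one mole of 13CO2 per mole of glycogen carbon lost, or six per glucose residue, adjusted for actual enrichment. Complete depletion would give roughly 59 µmol, and partial depletion proportionally less.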